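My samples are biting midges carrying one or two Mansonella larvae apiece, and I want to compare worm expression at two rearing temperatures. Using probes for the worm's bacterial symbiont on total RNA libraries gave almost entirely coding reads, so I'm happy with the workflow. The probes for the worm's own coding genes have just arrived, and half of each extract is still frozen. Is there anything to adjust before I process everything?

Your reassurance comes from a bacterium, and your next target is a scarce eukaryote. Bacterial capture near 90% coding can coexist with worm capture swamped by multimapping rRNA. Anticipate 20-30% countable worm-mapped reads from total RNA, probably the bottom of that range at your burden, versus around 50% after poly(A) selection.

Use the frozen halves for poly(A) libraries, then capture. Since findings are sparse and inconsistent across groups, first compare both preparations from your poorest extract, leaving multimappers in to reveal rRNA. Then sequence to desired counts / (worm-mapped fraction × coding fraction), padded for duplicates.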